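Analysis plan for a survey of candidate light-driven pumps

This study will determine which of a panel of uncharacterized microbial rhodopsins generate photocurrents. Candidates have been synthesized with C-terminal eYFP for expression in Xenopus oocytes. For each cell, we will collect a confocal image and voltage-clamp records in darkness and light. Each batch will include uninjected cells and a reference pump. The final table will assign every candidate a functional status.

Fusions with clear photocurrents will be accepted. Silent ones will remain unclassified regardless of fluorescence, since direct C-terminal tags of any size can extinguish activity. Each will be retested, within one batch, both untagged and in a construct that also addresses surface delivery. The latter will carry an N-terminal leader of rat gastric H+/K+-ATPase β-subunit residues 1–105, with the Kir2.1 trafficking signal between candidate and eYFP. Because this design's generality is unproven, we will report constructs separately. Candidates silent throughout will require an independent assay of untagged protein before any negative assignment.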